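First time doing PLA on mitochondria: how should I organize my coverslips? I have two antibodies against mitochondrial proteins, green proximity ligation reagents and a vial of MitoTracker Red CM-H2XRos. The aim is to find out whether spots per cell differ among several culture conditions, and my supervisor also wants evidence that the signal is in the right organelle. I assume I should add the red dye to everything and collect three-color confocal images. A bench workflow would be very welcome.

**Accepted answer:** The most important decision is to keep the red dye off anything you will count. Loading it before fixation can leave you with fewer PLA spots. Giving every group the same dose is no guarantee of fairness, because uptake follows membrane potential, and your conditions may differ in that respect.

1. Plate a counting set and a localization set side by side for every condition in every independent experiment.
2. Add dye-free negative controls to the counting set. Omit primary antibody and, if possible, include cells lacking one target.
3. Give the live localization cells 500 nM MitoTracker for 30 minutes.
4. Fix everything in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry both sets together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.
5. Collect whole-cell z-stacks of the counting set and make maximum projections. Apply a single threshold based on the negatives, and divide total spots by nuclei.
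6. Show overlap in single planes from the stained set, since projections can create false overlap. These cells may look sparse in spots and do not belong in your graph.
7. Measure mitochondrial volume per cell in the stained set. If membrane potential differs, measure area by immunofluorescence on extra coverslips instead. Where content changes, also report mean dye-free spots per cell divided by mean content per cell.

The evidence for this interference is limited. No correction factor exists, and it is not established for lower doses, other dyes or other detection reagents. If you need both readouts from one cell, first image stained and unstained coverslips identically in each condition and calculate:

Fractional loss = 1 − (stained spots per cell ÷ unstained spots per cell).

Combine them only if that loss is similar across conditions and small beside your effect. Test a TOMM20 antibody counterstain the same way.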